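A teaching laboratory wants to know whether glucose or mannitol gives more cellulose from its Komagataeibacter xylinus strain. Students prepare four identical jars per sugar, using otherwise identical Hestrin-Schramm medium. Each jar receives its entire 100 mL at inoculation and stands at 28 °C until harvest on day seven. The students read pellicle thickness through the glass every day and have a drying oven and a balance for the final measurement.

**Question 1. Do these pellicles need any support to grow as single pieces?**

No, they can float freely. Support matters when a culture is fed from above to prolong growth. As the pellicle becomes heavier, even about 1 mm of medium a day can submerge it, and new, unbonded sheets form overhead. In that case, one fixes mesh with an aperture near 1 mm at the initial surface so that the first pellicle grows into it. These jars receive all their medium at inoculation. No later addition can push a pellicle under, so ordinary static culture is appropriate. Mesh would only add a peeling step that could leave some of the product unweighed.

**Question 2. How should the students obtain the yields?**

They should inoculate every jar equally from the same starter, fit covers that admit air, and intermingle the two groups on the shelf. Thickness should be read without moving the jars. On day seven, they should lift out each pellicle, remove cells and medium with the laboratory's usual dilute alkali wash, and rinse until the water is neutral. Each pellicle is then dried to constant mass under the same conditions. The yield in grams per litre is the dry mass in grams divided by 0.100 L.

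**Question 3. How should they decide which sugar performed better?**

They should report all four yields for each sugar, calculate the means and standard deviations, and judge the difference against the variation between jars, for example with a confidence interval. Dry mass is the deciding measurement because a wet pellicle is mostly water. If the thickness readings level off towards the end of the week, that is normal for an unfed culture and calls for no change of procedure. The conclusion applies to this strain after seven days under these conditions.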